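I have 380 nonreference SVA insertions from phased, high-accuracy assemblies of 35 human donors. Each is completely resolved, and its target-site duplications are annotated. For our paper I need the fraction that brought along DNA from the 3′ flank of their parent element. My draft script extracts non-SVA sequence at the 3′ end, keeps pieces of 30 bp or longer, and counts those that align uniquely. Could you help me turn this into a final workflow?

Remove both filters, because each lowers your count. Real transductions can be about 9 bp long, often consisting of the parent's target-site duplication (TSD), and longer ones may also match sibling insertions.

1. Align each insertion to its subfamily consensus. Retain all non-SVA sequence before the downstream TSD, except poly(A) and isolated substitutions within it. Leave repeats unmasked, and do not demand a second tail or polyadenylation signal.
2. For short pieces, choose candidate parents by subfamily and shared variants, then align the whole insertion to them with their flanks. Accept extra bases that match immediately after a parent's tail, beginning with that parent's TSD. Otherwise, mark them unresolved.
3. For longer pieces, examine every strong hit. Set aside those followed by poly(A) or enclosed with an SVA in one TSD pair, as these are probably transduced copies. The origin lacks both features and usually exists in chimpanzee.
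4. Check that insertions sharing a segment agree on its origin.

The false-positive rate is unmeasured, so test short pieces against unrelated SVA flanks and give your fraction with and without them.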